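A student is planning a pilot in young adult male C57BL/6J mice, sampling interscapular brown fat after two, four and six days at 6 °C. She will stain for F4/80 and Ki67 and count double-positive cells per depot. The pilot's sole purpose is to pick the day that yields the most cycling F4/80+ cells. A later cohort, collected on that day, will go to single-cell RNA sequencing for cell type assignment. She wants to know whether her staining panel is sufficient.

Question 1. When does measuring Ki67 in an F4/80+ gate lead to an unsupported conclusion?

Answer. It does so when the result is presented as macrophage division without further identification. In the brown fat of these mice after four days at 6 °C, lipid-handling and interferon-responsive macrophages appear, but immune proliferation transcripts lie mostly in dendritic cells. The monocyte-derived subset expresses Adgre1, the gene for F4/80. Those cells probably account for most of the proliferation signal in the gate, although it isn't established that they have enough surface protein to enter it. A rise in the gate thus cannot say which cell type divides.

Question 2. Does that difficulty affect this pilot?

Answer. It does not. The student is choosing a collection day by the yield of cycling F4/80+ cells as a group, and that is exactly what her stain measures. Whether they prove to be macrophages, dendritic cells or a mixture, the best day for collecting them is the same. She makes no claim about their type or origin, and sequencing will assign identity afterwards. Extra identity antibodies are unnecessary for this choice.

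Question 3. How should she carry out the work?

Answer. She should process and stain the depots in the same way at each time point, gate live single F4/80+ cells, and determine their Ki67+ fraction. Multiplying that fraction by the F4/80+ count per depot gives the yield for each mouse. She then compares yields across the three days and records them as cycling F4/80+ myeloid cells.

In the later sequencing data, she will distinguish monocyte-derived dendritic cells (Cd209a) and type 1 dendritic cells (high Irf8, Naaa) from resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Overlaying Adgre1 with Birc5 and Mki67 will show which clusters carry the cycling signal. For now, she should run the pilot as designed and book sequencing for the day with the highest yield.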